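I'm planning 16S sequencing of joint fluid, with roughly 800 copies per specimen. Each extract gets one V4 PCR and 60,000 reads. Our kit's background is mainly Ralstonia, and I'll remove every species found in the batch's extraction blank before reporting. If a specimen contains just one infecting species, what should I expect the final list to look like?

You're asking one reaction to speak for the background of another. That works for plentiful ingredients, but very rare ones land in some tubes and miss others by chance. Your blank should catch Ralstonia while missing many scarcer contaminants that reach the specimen's PCR. Expect the infecting species plus several extras, often believable skin or mouth bacteria, which could pass for a mixed infection.

Most reagent contaminants arrive at around one copy per PCR or fewer, so being missing from the blank is no credential. Split blanks before PCR to confirm that Ralstonia consistently dominates, then use its share of each specimen as your reference. If it makes up 10%, accept species above 10%, omit those below 2%, and report the rest as likely only when absent from all blanks. Where a specimen this sparse has no dependable reference, amplify it in replicate and report only reproducible species that the controls can't account for.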